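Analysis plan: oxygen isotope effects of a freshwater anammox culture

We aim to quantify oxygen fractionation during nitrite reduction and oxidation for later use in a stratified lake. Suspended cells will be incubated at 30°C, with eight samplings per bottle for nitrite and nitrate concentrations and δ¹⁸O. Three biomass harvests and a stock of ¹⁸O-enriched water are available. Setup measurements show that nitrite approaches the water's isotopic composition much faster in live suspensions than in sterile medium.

**Primary decision rule.** We will pool bottles only if their separately fitted parameters show no trend with water δ¹⁸O. Fast nitrite–water oxygen exchange can make estimates depend on the label, which true isotope effects never do. A simultaneous fit to the lowest and highest waters would fold that dependence into our reported values, so goodness of fit will not justify pooling.

**Allocation.** Each harvest will supply one bottle at each of four levels: unlabelled, +25, +55 and +110‰. The intermediate levels will help distinguish systematic change from noise.

**Model.** Isotope mass balances will represent exchange as k(δwater + εeq − δnitrite), with the equilibrium offset εeq set to 12‰. Sterile controls will supply the abiotic part of k, and the biological part will be fitted. New nitrate will have δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E. The term E = ⅔εoxidation + ⅓εwater combines nitrite oxidation with water oxygen incorporation.

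**Main analysis.** We will run twelve independent fits and display every parameter, with its interval, against measured water δ¹⁸O. The decision rule also applies to E, because a narrower interval does not exclude bias.

**Response to drift.** We will step through a grid of fixed k values shared by all bottles, recording which trends disappear. Those that persist will be presented as model uncertainty. Unmodelled exchange will be described only as a probable explanation.

**Prior checks.** All isotope effects may take either sign, with positive denoting normal fractionation. Any whose posterior resembles its prior will be marked as poorly constrained.

**Application.** If drift remains, lake calculations will use the near-natural estimates, with sensitivity runs spanning all waters. High-label bottles will mainly inform exchange, which we will reassess for the lake's cell densities.

**Limits.** Little is known about how widely this drift occurs, and we will not claim that unlabelled estimates are free of bias.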